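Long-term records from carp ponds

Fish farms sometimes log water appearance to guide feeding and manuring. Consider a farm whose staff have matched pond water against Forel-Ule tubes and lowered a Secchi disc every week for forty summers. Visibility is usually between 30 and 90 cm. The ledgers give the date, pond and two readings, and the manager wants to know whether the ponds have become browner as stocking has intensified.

A colour record can show only the classes its observers had available. The Forel tubes cover blue to green (1-11), and the Ule tubes cover yellowish to brown (12-21). If a farm began with Forel tubes alone, acquiring the rest would mimic browning, although every entry would pass a range check.

The turbid samples reveal this. For each summer, count them (n) and multiply by the proportion (p) of comparable samples reaching 12 in known full-scale summers. A Secchi depth of 2 m or less is a starting definition of turbid, but it comes from limited coastal experience and should be adjusted to where these ponds commonly show Ule classes.

Where n × p is large and almost no readings reach 12, the summer was probably capped, whatever the ledger omits. Green blooms can be turbid without reaching 12, so also compare matching ponds, months and visibility. A ceiling lifting everywhere at once with unchanged transparency indicates equipment.

Discard capped periods entirely, and test for change only from when Ule classes appear consistently.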